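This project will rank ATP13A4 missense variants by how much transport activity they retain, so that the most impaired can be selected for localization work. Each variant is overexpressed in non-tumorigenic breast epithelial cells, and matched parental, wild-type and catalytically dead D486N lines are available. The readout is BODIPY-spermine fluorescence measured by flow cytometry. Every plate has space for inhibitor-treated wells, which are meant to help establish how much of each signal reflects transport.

A hasty ranking based on vehicle minus benzyl viologen signal could label every variant, and even wild type, as inactive. That drug inhibits native uptake in a breast cancer line, yet can leave uptake driven by overexpressed ATP13A4 untouched. The differences being ranked would then be mostly noise. Our blocker will therefore be methylglyoxal bis(guanylhydrazone), or MGBG, which competes with polyamines for uptake.

1. We will first pilot both drugs in the parental, wild-type and D486N lines, because the supporting evidence covers only one cell background. Benzyl viologen will be applied at 1 mM for 90 minutes.
2. Medium will contain heat-inactivated serum to limit polyamine oxidation. We will omit aminoguanidine, which inhibits the nitric oxide synthase that supports endosomal uptake.
3. Every line will receive vehicle or 10 µM MGBG for 30 minutes, followed by 1 µM BODIPY-spermine for two hours.
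4. After washing, we will record mean fluorescence and subtract unstained background. We will also record viability, since overexpressers are sensitized to MGBG. Excess unlabeled spermine is too toxic to them to be a safe replacement.
5. Retained activity will be calculated from vehicle wells as (variant − D486N)/(wild type − D486N). This value will set the ranking.
6. For wild type and each variant clearly above D486N, the fraction blocked will be 1 − (test line treated − D486N treated)/(test line vehicle − D486N vehicle). A clear reduction will support reading the residual signal as transport.

Parental and D486N signals should barely move with MGBG. Blockade may be partial, so treated wells will not define zero activity, and any dose increase will stay within tolerated limits. If wild type far exceeds D486N but ignores a drug, we will doubt the drug and retain the genetic ranking. MGBG is not specific to ATP13A4 and also inhibits S-adenosylmethionine decarboxylase, so no variant will be selected on drug response alone.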